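## Serum-free medium raises the double-positive fraction

When fluorescently labeled mouse RAW264.7 macrophages are co-cultured with differently labeled lymphatic endothelial cells (LECs), the double-positive fraction is far higher in serum-free DMEM with 1% BSA than in 10% FBS. With at least one rat LEC line, it climbs over five days to about 30% of LECs by flow cytometry, versus under 2% in serum. Running a fusion assay in the usual 10% FBS therefore leaves few candidate hybrids.

Differentiated mouse bone marrow cells also respond, reaching about 10%, but fresh marrow gives little signal. The benefit is unproven with human cells or other LECs, so compare both media first. Do not assume that endothelial growth medium, low serum or frequent refeeding preserves the signal.

## Attach in serum, then switch

Let the cells attach overnight in DMEM with 5% FBS for RAW264.7, or 10% for marrow cells. In 1 mL per well of a 12-well plate, workable myeloid-to-LEC ratios are 1:2.5 for RAW264.7 and 1:1 (50,000 each) for marrow cells. Then switch to serum-free, low-glucose DMEM with 1% (10 mg/mL) low-endotoxin, fatty-acid-free BSA for five days. Three DPBS rinses are a workable way to remove the serum first.

Differentiate fresh marrow beforehand on fibronectin-coated dishes with three days of CSF-1, then give the attached cells three days of CSF-1 plus IL-4 or IL-10, each at 10 ng/mL. LPS at 3 nM can replace the interleukin. TLR4, IL-4 and IL-10 signaling contribute to double-positive cell formation, but adding LPS or either interleukin gives no gain with RAW264.7.

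## Are the double-positive cells hybrids?

Some double-positive cells have multiple nuclei, making fusion the likely explanation, although the yield of viable hybrids is uncertain. The idea that serum withdrawal promotes fusion through tumor-like stress is unproven. Starvation could instead kill LECs, shrinking the denominator and supplying labeled debris for macrophages to engulf. Those macrophages would pass even a live, single-cell gate.

Use the switch by default, and check it once. Run five-day co-cultures and LEC-only wells in both media. Add Hoechst and a viability dye, count live LECs and double-positive cells per well, and inspect 50–100 double-positive cells, using starved LECs as the reference.

If BSA wells hold more double-positive cells than serum wells, and most show both labels throughout one cytoplasm with multiple intact nuclei, keep the switch. If the LEC label is confined to puncta or vacuoles, or only the percentage rises, count only confirmed hybrids and try shorter starvation or low serum.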